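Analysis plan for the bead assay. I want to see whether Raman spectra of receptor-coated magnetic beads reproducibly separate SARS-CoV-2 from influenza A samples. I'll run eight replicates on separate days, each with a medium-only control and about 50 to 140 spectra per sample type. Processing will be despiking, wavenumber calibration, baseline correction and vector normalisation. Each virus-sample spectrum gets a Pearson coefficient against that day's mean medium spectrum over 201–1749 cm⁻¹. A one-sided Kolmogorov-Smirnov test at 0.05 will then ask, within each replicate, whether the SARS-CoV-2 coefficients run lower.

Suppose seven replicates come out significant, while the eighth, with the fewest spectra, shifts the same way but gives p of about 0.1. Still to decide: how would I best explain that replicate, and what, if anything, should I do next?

The first thing to consider is power. With 50 spectra per group, a one-sided Kolmogorov-Smirnov test needs a gap of roughly 0.24 between the cumulative distributions to reach 0.05, whereas with 140 it needs only about 0.15. If the eighth replicate has around 50, a p of 0.1 corresponds to a gap of about 0.21, which would be comfortably significant in my largest runs. Even with 90% power in every replicate, I would see at least one miss in eight more often than not.

Spectra from one bead preparation are not fully independent, so the within-day p-values may be optimistic. That would matter if my conclusion rested on a single day. Here, all eight separate days shift in the predicted direction, which has a one-sided probability of 1 in 256, or about 0.004, if there is no consistent difference. That argument does not depend on independence among spectra within a day.

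I'll keep the eighth replicate and describe it as a shift in the same direction that missed the threshold, most likely because it had the fewest spectra. I'll report the spectrum counts, difference in median coefficient, test statistic and p-value for all eight, together with the across-day sign test. There is no reason to repeat that run or add spectra until it passes. The two sample types separate reproducibly at the level of their distributions, and I can write that up.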